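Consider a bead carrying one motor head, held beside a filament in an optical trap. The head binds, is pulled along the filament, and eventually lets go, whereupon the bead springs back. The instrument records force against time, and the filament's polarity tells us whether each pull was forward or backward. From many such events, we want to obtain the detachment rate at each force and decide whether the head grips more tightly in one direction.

Most people would first step the trap to a chosen force and take the inverse mean lifetime. That gives a rate depending on force alone only if the bond forgets the step. But a step can deliver tens of thousands of piconewtons per second and produce a directional difference absent under slow loading. Dropping early events cannot restore a bond that has been altered. We therefore need rates from gently rising force.

1. With the trap fixed at stiffness κ, sweep the stage both ways at speed v. Set the nominal loading rate κv to 5–6 pN/s.

2. Let S(F) be the fraction of attachments surviving to force F. Keep only those formed at zero force, excluding rebinding before the bead recenters, so that all share a starting point and S(0) = 1.

3. During a time dt, a surviving bond breaks with probability k(F)dt. Hence dS/dt = −k(F)S.

4. Write r(F) = dF/dt. The chain rule gives dS/dF = −k(F)S/r(F).

5. The density of rupture forces is p(F) = −dS/dF. Substitution yields k(F) = r(F)p(F)/S(F).

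6. Because the linkage stretches, r is below κv and varies with force. Estimate it by fitting lines to the last 200 ms of each attachment. If N bonds enter a narrow bin of width ΔF and n break there, k ≈ rn/(NΔF).

7. Evaluate each direction separately, bootstrap events for confidence intervals, and apply a Kolmogorov–Smirnov test to the two sets of rupture forces. Confirm sensitivity with nucleotide-free dynein motor domain, which resists backward pulls better.

Step 3 makes a testable prediction: if force alone sets the rate, steps and ramps must give the same curve. Overlay them for each direction on one preparation. Agreement supports using steps, while disagreement makes the asymmetry protocol dependent. Evidence for such disagreement is confined to one dynein fragment, with no proven mechanism or safe loading rate, so investigate by varying the step's rise time.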